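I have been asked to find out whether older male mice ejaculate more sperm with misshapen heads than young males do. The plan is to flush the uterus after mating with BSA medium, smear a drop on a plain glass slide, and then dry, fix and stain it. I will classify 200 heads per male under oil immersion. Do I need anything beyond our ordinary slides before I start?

Uterine sperm on glass makes me pause, because most fresh ones catch by the head even in BSA. If I were tracking them alive, those anchored cells would drag down straight-line velocity, and I would prepare agarose-coated slides and coverslips and test whether they kept cells free. But my cells will be fixed before I look at them. I am scoring outlines, with no movement to distort, and I want the sperm to stay put through staining. I will use the ordinary slides, code them to hide each male's age, and score the heads as planned.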